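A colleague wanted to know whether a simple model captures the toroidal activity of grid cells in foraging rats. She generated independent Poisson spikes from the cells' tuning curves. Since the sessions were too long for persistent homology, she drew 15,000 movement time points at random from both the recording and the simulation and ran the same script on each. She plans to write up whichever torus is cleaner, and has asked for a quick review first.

The comparison is incomplete, because random sampling largely hides a recorded torus while strengthening a Poisson one. Keeping the most active vectors tends to reverse the ranking. High activity probably marks reliable oscillation peaks in real cells, but only chance spikes in her model.

Her main analysis should apply both rules to both datasets, setting the 15,000 movement vectors with the highest mean activity beside the 15,000 random ones. She also needs an oscillating control. To make it, she should multiply every simulated rate by one shared, rectified sum of cosines, scaled to average one, with frequencies from her spike spectra. It should respond to selection as the recording does.

All six combinations should pass through her unchanged script, with about 20 simulations and random draws, and all six belong in the write-up. If the ranking flips, that is the finding. The effect's size and cause rest on limited evidence, so she should measure it herself, and never declare a torus absent from the unfavorable rule alone.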